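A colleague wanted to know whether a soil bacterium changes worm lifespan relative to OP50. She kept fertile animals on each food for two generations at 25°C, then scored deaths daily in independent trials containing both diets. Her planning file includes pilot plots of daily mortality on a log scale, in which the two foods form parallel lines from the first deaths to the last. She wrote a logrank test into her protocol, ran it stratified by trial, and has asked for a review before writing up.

Keep the logrank test as the primary analysis, and write it up as planned.

Logrank runs into trouble when a food mainly changes deaths in early adulthood and the survival curves later converge or cross. That is common among *E. coli* diets at 25°C, where late deaths can dilute a real difference in mean lifespan and an early-weighted Wilcoxon test should be chosen in advance. Her pilot lines, however, stay parallel on a log scale. The ratio of mortality rates is therefore steady with age, which is the condition under which logrank works best. Emphasizing early deaths would tend to cost her power.

She can finish in the usual way.

1. Confirm that each worm has one row giving its food, trial, last day and status. Animals that were lost should be censored on the appropriate day.

2. Retain the call `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 0)` from R's survival package. It adds up one group's observed minus expected deaths, weighting all death times equally, so that Z = Σ(O−E)/√(ΣV), where V is the variance at each time. With only one planned comparison, no multiplicity correction is needed.

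3. Obtain the hazard ratio and its confidence interval from `coxph` with the same model formula. One ratio is a fair summary when it holds across ages.

4. Show the survival curves, and give the difference in Kaplan-Meier mean lifespan with its confidence interval, along with each group's age at 75% mortality. Any statement about days gained or lost should rest on that interval.

5. State in the methods that the test was chosen beforehand and that the pilot supported proportional hazards.

Her analysis is appropriate whether or not the result is significant, and she has no reason to replace it.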